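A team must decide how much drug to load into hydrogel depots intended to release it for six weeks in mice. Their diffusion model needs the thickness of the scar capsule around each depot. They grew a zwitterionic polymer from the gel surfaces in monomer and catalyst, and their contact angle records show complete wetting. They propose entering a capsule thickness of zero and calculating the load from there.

Surface initiators are scarce, so each chain has abundant monomer and the layer can reach micrometres. Such layers wet completely but can roughen the gel and provoke thicker capsules than bare gel. Zero is therefore unjustified.

Adding sacrificial initiator shares the monomer among a known number of chains, giving length ≈ conversion × [monomer]/[free initiator]. Thus 500 mM monomer and 50 mM free initiator give about ten units, which barely changes wetting but can prevent encapsulation.

Recoat that way, confirm grafting chemically, and check that roughness has not increased. Evidence is narrow, so measure capsules before calculating the load.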